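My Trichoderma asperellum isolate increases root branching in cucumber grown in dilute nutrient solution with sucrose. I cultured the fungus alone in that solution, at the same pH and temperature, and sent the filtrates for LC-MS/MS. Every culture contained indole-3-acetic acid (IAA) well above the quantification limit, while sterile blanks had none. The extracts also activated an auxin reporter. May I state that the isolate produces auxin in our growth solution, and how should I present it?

Yes, that statement is supported. Trouble arises when production is shown in rich broth and assumed for dilute plant medium, where even established producers may yield nothing detectable. You grew the fungus in the cucumber solution itself, so you are making no such leap, and you have evidence of both identity and activity.

Plot the concentration for each independent culture beside the blanks, give the quantification limit and medium recipe, and show the reporter response. Then state your conclusion as proposed, leaving open how much of the branching IAA explains.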